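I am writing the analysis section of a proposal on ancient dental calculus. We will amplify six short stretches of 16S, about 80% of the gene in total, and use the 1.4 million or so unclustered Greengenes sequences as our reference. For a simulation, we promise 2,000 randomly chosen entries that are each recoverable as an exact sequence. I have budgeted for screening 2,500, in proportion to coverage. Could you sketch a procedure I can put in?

Most sequences in unclustered Greengenes have very close neighbours, and just one that differs only in unread bases prevents exact recovery. The identifiable share is therefore far below coverage: about 40% for six error-free amplicons, and about half that for V4. Your 2,500 would supply roughly 1,000.

I would propose three stages.

First, measure the share. State your rules for duplicates and ambiguous bases, and predict products for every reference with up to two mismatches per primer. Compare only read-covered, primer-free sequence, with non-amplification as a separate state. Define p as the proportion of entries that amplify and match no other entry across all regions.

Second, size the draw by finding the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 2,000, which meets your target with 99% probability. This is about 5,350 at p = 0.39. As that value has been established for only one design, budget about 6,000, corresponding to 0.35, until you have your count.

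Third, verify the selected entries against the complete reference and confirm that the yield is near Np.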